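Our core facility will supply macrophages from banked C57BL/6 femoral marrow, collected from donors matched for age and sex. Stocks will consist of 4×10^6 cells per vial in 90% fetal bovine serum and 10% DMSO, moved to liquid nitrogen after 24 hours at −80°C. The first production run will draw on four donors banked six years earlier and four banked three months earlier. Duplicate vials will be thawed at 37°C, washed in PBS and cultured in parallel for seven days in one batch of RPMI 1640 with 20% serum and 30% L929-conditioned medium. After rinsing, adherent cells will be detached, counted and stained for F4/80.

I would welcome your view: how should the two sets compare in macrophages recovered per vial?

My first question is what could happen to a marrow precursor in six years that would not happen in three months. Most cryopreservation injury occurs during freezing, thawing and warm exposure to DMSO, and both sets go through those steps once. In liquid nitrogen the cells sit well below the glass transition, roughly −130°C, where diffusion and degradative chemistry effectively stop. Background radiation continues, but six years delivers roughly ten milligray or less, whereas substantial progenitor killing takes on the order of a gray. I can't see storage time itself costing much.

I also wonder about warming when racks are lifted, since older vials have had more exposure. To reduce yield appreciably, that would probably require repeated excursions above the glass transition or a tank failure. Nothing here suggests either, and brief routine access should have little effect.

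The rest of the comparison is well matched. Yield depends on surviving progenitors proliferating in response to M-CSF from the L929 medium, and both sets receive the same batch in parallel. Washing and detachment losses should also be similar.

I would therefore expect about the same number of macrophages per vial from both sets, with the great majority of adherent cells F4/80-positive in each. Any effect of storage time should be smaller than ordinary variation between donors and freezing sessions, so I would use the six-year-old stocks as planned.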